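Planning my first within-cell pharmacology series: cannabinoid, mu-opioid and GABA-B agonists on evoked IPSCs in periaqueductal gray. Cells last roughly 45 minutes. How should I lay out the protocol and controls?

Run the opioid and baclofen first, alternating their order, and put the cannabinoid last because it barely washes out after an application long enough to measure its full effect. A brief pulse under fast perfusion can reverse, but probably underestimates inhibition, so it only suits classifying inputs as sensitive or not. Use 10 µM met-enkephalin, which clears quickly, 10 µM baclofen and 3 µM WIN 55,212-2. DAMGO at 1 µM is more mu-selective but washes more slowly.

Allow five minutes for equilibration and five for baseline, three for enkephalin and five for washout, then four for baclofen and eight for washout. That leaves 15 for WIN. If recovery takes longer, test two drugs per cell. Adding 1 µM CGP 55845 speeds baclofen reversal.

Hold at -70 mV with a cesium chloride internal containing QX-314 to suppress postsynaptic GIRK currents. Include 10 µM NBQX, 50 µM AP5 and 1 µM strychnine. Deliver paired pulses 50 ms apart every 15 seconds, monitoring series resistance and rejecting changes above 20%. Compare each drug's last two minutes with its own preceding baseline.

Interleave vehicle-only recordings of equal length to measure rundown, and give WIN first in some cells to check for order effects. In separate cells, confirm block by 1 µM CTAP, CGP 55845 or 3 µM AM251, and verify the current with gabazine.

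Stay within one PAG column, and plan replication by animal. After WIN, replace the slice and rinse the lines with ethanol and then water, or your next baseline may already be inhibited.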